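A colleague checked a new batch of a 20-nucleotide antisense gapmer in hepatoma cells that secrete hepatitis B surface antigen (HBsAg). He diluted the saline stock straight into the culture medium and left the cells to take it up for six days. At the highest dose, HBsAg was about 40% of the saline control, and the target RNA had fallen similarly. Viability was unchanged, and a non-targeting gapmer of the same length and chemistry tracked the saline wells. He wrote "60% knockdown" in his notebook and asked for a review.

Secreted HBsAg can fall even when its transcript is untouched, so a review should consider how the oligonucleotide was delivered. In particular, short unmodified DNA packaged in branched polyethylenimine can lower the antigen by around half with no targeting or toxicity. With that formulation, comparison against vehicle exaggerates knockdown, and the reference must be a matched non-targeting complex.

Here the gapmer went directly into the medium. With no carrier, that complex could not form, and saline is a sound reference. The inactive control gapmer and the parallel fall in RNA both support ordinary antisense activity.

His calculation stands: 1 − (treated/saline) = 1 − 0.40, or 60% knockdown. He should finish in the normal way by confirming that the samples were within the assay's calibrated range, calculating the value at each dose, and summarizing independent repeats with their variation. The record should include the batch number, exposure time, RNA result and non-targeting control. No additional carrier comparison or baseline adjustment is needed before he signs off the entry.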